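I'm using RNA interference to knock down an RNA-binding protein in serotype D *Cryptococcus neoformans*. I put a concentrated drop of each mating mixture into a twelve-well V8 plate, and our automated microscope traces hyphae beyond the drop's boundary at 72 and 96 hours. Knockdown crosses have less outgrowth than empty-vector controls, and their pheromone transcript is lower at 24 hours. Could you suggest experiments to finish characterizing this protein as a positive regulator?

Your earliest measurement is at 24 hours, and all your imaging is at the rim of a dense drop. Cells short of a repressor can filament by about 8 hours and later have less outgrowth than controls. Their pheromone transcript can also peak early and be low by 24 hours. Your data therefore fit either direction.

1. Coat microscope slides with a thin layer of V8 agar.
2. Combine partners one to one and try several dilutions. Choose one where interior cells are separated and the control still filaments, then use that cell count throughout.
3. Pipette onto one end of each slide and tilt to spread. Spread each parent alone too, since derepressed cells can filament without a partner.
4. Incubate at 26°C with identical lighting, and prevent drying. Set up your usual drops at the same time.
5. Image at about 8–9, 18 and 44 hours. Time the first session so that controls have few or no filaments, recalibrating if you incubate in darkness.
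6. At 100–200×, divide filaments by cells or microcolonies in sparse interior fields of similar density. Keep edge measurements apart, because even on slides an edge advantage can vanish.
7. Measure pheromone transcript at 0, 3, 6, 9, 12 and 24 hours, and test whether overexpression has the opposite effect to knockdown.

Steps 5 and 6 matter most. If the knockdown starts sooner and has more interior filaments, the protein is a repressor despite the poor outgrowth. If it starts later and has fewer, your interpretation is supported. Neither a rescue experiment nor basidium timing can settle the direction.

The reversal is known mainly from images of one pleiotropic regulator's mutants, and experience elsewhere is mixed. Comparing your slides with the parallel drops will show whether it happens in your knockdown.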